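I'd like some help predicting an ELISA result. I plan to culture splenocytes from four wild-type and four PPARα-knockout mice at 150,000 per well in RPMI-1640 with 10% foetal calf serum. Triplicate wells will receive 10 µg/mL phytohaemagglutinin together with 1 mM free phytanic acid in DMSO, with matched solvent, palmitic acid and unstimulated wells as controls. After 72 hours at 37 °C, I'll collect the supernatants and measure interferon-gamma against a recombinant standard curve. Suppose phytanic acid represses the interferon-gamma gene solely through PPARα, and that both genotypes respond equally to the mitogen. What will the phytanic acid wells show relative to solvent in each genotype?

The detail that stands out is 1 mM free phytanic acid in only 10% serum. That medium contains roughly 30–40 µM albumin, which can carry perhaps 0.2 mM fatty acid. Most of your dose will exceed that capacity, entering membranes or forming droplets, and uncoupling mitochondria. Over 72 hours, this is very likely to kill most of the splenocytes, with or without PPARα.

I would therefore expect interferon-gamma to fall far below the solvent value in both genotypes, possibly to the detection limit. Your proposed mechanism predicts a fall in wild-type cells alone, but dead knockout cells cannot secrete cytokine, so you could wrongly conclude that repression is independent of PPARα. Palmitic acid will not resolve this, because at 1 mM it is also toxic and poorly soluble.

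Instead, titrate phytanic acid over roughly 10–100 µM, preferably complexed to fatty-acid-free BSA with matched carrier controls, and measure viability at harvest. At an effective dose that preserves viability, you should see reduced interferon-gamma in wild-type wells and solvent-level values in knockout wells.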